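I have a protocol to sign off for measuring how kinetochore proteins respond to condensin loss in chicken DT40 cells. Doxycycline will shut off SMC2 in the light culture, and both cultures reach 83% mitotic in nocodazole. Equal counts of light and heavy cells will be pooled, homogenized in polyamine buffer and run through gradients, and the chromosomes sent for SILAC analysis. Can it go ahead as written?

Anyone would ask about interphase nuclei in the preparation, but an index of 83% meets the usual requirement. What holds my attention is that equality is set at the start, while the measurement is made on whatever remains at the end. If a treatment changes how well something endures handling, poor recovery passes for low abundance. I remember that vimentin, a cytoskeletal protein, forms big bundles with zinc yet looks barely assembled by electron microscopy, probably because the bundles don't stay on the grid through blotting and washing.

Homogenization and gradients are my washing steps, and chromosomes short of condensin are what they remove, probably because these are weaker. In these cells I should expect a shortfall of about half, shared tube or not. A kinetochore protein present in normal amounts on each chromosome would read near 0.5, and I'd report an assembly defect that doesn't exist. Nor can I rely on dividing by histones afterward, possibly because that inflates background proteins that were never lost.

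I'm sending the protocol back with the mixing moved. We'll grow surplus mutant cells, isolate heavy and light chromosomes separately under identical conditions, and pool three preparations of each. PicoGreen readings, taken before SDS is added, will set the volumes for equal DNA masses. Only after seeing all the core histone ratios near one will I normalize to H4.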